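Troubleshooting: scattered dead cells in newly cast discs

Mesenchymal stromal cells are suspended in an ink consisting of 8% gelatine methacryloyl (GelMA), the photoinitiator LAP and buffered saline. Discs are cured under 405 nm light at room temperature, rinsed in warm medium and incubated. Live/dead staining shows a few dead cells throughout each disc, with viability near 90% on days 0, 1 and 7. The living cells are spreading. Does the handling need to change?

Room-temperature curing followed by warm rinsing falls short when an ink contains a small toxic comonomer such as N,N-dimethylacrylamide. Most of that monomer can remain free after a short cure, and it harms warm cells far more than cold ones. Such inks need curing and washing at about 4 °C before incubation.

This ink contains only GelMA, LAP and saline, so there is no such comonomer to remove. Continue curing at room temperature and rinsing warm. A few dead cells are normal, and chilling could stiffen the discs without improving survival.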